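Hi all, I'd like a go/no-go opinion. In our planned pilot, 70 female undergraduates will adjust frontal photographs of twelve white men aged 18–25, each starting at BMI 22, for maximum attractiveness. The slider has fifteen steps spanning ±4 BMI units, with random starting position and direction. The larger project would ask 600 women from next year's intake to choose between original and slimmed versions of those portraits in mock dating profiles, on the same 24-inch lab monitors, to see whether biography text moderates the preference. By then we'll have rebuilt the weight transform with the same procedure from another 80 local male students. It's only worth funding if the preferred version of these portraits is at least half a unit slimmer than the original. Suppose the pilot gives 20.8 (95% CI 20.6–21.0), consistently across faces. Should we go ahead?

The pilot would put the preferred version 1.2 BMI units below the original, with an interval of 1.0 to 1.4, so even the cautious end is twice the funding threshold. The slider is unlikely to have manufactured that. A very narrow range would clip preferences, while a very wide one would make the steps coarse and the faces unnatural. Here the steps are about 0.57 units, and the mean lies about two steps from the center and far from the lower limit of 18. Random starts and directions deal with anchoring, and any pull toward the middle would understate the preference.

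The rebuilt transform is the main change between studies, since a different set of 80 men will give a somewhat different shape change per BMI unit. A weaker transform would make a given slimming harder to see but move the optimum further from 22 in nominal units. A stronger one would be easier to see but bring the optimum closer. To shrink 1.2 units to 0.5, it would have to be about 2.4 times as strong. That is implausible for a sample of this size drawn from the same population and processed the same way. Its direction may also shift a little, but both versions should capture the same dominant changes in cheek and jaw fullness.

Twelve white men would be a narrow basis for a claim about faces generally, but the criterion concerns these very portraits, and the effect is consistent across them. The monitors are unchanged, and there is no particular reason for successive intakes to differ much in taste. Choosing between profiles could yield a less pronounced preference than adjusting a slider, because the text competes for attention. However, the influence of that text is what the larger project is meant to measure, and the pilot only has to establish a preference for it to act on.

On that result the project should go ahead, with high confidence that the half-unit requirement is met.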